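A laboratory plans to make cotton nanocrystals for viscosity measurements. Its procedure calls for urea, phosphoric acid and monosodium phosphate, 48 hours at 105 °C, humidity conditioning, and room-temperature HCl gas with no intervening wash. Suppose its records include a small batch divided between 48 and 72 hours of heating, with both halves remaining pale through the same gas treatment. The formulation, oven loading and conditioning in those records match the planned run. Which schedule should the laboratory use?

**Question 1. When does the length of the cure put such a preparation at risk?**

The risk arises when cotton cured with these reagents goes into HCl gas unwashed, carrying whatever the oven has left in it. If the cure was insufficient, the solid blackens nearly instantaneously at room temperature and cannot be restored. Heating for 72 hours at 105 °C avoids this and is the default in the absence of a direct check. Appearance before exposure cannot provide that check, since urea is white, decomposes slowly and may remain in a solid that looks perfectly dry.

**Question 2. Which fact decides the matter for this laboratory?**

The divided batch decides it. The way to assess a shorter cure is to split a small batch between that schedule and the 72-hour one, condition both halves at the same humidity, and give both the same HCl treatment without washing. If only the shorter cure produces blackening, it is insufficient. Here neither half blackens, so the laboratory has already checked the very outcome that the longer cure is meant to prevent. The formulation, loading and conditioning also match, which makes the result applicable to the coming run. It supports this particular procedure, without making 48 hours a safe time for other recipes or loads.

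**Question 3. How should the run be carried out?**

The staff should mix the cotton and reagents in their usual proportions, load the oven as recorded, and cure for 48 hours at 105 °C with the fumes vented. A little brown on the surface is no reason to unload early or reject the material. They should then blend the solid, condition it at their usual humidity and apply their usual HCl treatment, before washing and dispersing it for the viscosity measurements. Blackening gives them no reason to add a third day, so they should proceed with the 48-hour procedure as written.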